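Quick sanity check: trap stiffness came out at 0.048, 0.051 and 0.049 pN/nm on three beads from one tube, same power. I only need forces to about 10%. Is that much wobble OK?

Yes, that's fine. Your values average 0.049 pN/nm with a standard deviation of about 3%, which is what you'd expect from bead size variation and fitting noise. Use the mean for that bead lot at that power and carry on.

Agreement between beads won't reveal an error they all share, so just make sure the calibration used the right bead radius, the viscosity at your actual temperature, and a wall correction if you were within a few bead diameters of the coverslip.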